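A control that moves the readout in the same direction as the treatment can conceal an effect. In narcoleptic mice, implanting a brainstem cannula and infusing plain vehicle nearly abolishes attacks of immobility, possibly through stress. A drug that prevents attacks then has almost nothing to prevent.

Similarly, Chlamydia-infected cells accumulate methyl marks on their histones, but changing the medium to deliver a compound partly suppresses these, perhaps by replenishing enzyme cofactors. Both controls do some of the treatment's work.

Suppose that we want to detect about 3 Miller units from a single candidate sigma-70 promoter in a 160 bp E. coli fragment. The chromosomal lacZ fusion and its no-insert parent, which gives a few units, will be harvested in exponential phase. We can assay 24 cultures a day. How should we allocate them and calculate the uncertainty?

Like the vehicle and the fresh medium, the parent already supplies the outcome sought, here lacZ expression. If inserting DNA removes some of that expression, the promoter may only replace it. Twelve cultures of each strain would then put a narrow interval around a false zero.

Replication cannot resolve this, and an untouched group won't help either, since the parent is already untouched. Build a baseline that carries the insert, with the −11 adenine of its −10 element changed to thymine. Grow eight independent cultures each of the intact fusion, mutant and parent. Estimate activity as intact minus mutant, and obtain its standard error by squaring their two standard errors, adding, and taking the square root.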